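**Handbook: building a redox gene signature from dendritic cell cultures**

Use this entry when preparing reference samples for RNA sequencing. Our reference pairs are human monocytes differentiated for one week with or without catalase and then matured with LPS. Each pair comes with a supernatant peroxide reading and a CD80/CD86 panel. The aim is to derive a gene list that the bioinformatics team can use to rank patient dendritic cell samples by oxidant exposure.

Most people would label the catalase samples "low oxidant" and start comparing genes. That could invert the patient ranking, because prolonged scavenging outside these cells can raise their internal signal by half or more, seemingly through extra production.

1. Confirm peroxide removal with Amplex UltraRed and peroxidase, because this verifies the treatment.
2. Run CellROX on the same cultures, because the medium cannot tell you what happened inside. Subtract the matching unstained median from each stained median, then divide treated by untreated for each donor.
3. Grow both arms with vehicle or the antioxidant MitoQ, and sequence all four groups. Titrate from 20 nM for lower fluorescence with good viability, since dying cells distort expression.
4. Assign direction from this comparison, which matters most. Catalase responses that MitoQ reverses are candidates for increased intracellular oxidants. Those it copies or amplifies are candidates for oxidant loss.
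5. Avoid calling the list H₂O₂-specific, because CellROX is not. Evidence for the rise is slight, so check every batch and validate the list in patient cells before ranking them.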